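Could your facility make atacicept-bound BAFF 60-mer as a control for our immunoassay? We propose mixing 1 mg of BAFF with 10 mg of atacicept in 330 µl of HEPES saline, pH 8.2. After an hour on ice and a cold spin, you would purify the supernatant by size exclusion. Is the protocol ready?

Your protocol throws one fraction away unmeasured. When the target is unevenly distributed, what remains misrepresents the original, much as trimming a retina's sparse edge lowers its cell count and raises its apparent density.

Your loss would be far larger. This complex precipitates almost completely on ice, so we would recover little except free receptor.

Although the pellet looks irreversibly crosslinked, it dissolves at room temperature into intact, coated particles, by an unknown mechanism. We'll confirm that on an aliquot, keep the pellet and redissolve it in the same buffer at room temperature. We'll run the column at room temperature as well, and check the early peak for both proteins. Please keep those fractions off ice.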